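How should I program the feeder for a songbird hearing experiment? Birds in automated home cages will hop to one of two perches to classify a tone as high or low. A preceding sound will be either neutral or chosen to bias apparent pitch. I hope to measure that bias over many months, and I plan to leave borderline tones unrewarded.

Plot each context's bias against neutral from the beginning, allowing for stimulus settings. Unrewarded ambiguous trials erode measured bias in simulated learners with separate criteria. In birds, a decline could mean relearned criteria or altered hearing, with criteria the better bet.

If it declines, refit all contexts' psychometric curves jointly after each trial, splitting each midpoint into shared decision bias and context-specific perceptual bias (zero for neutral). Reward "high" above the perceptual estimate alone and "low" below.

Compare both feeder rules on new, matched, counterbalanced contexts for about 30 sessions, and switch if only this one keeps the bias.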